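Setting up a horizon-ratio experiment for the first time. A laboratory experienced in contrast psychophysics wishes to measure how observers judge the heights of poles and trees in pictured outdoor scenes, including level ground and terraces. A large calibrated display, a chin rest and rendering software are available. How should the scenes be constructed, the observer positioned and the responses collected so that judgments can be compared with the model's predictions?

Build the scenes so that the rendering camera and the observer's eye share the same geometry, which matters here as much as gamma does in contrast work. The model predicts that object height divided by eye height equals the object's image height divided by the image distance from its base to the horizon.

Start with a textured ground plane extending to a clear horizon and a camera 1.6 m above it. Keep the camera level, using lens shift to reframe, because pitch makes the ratio inexact. Use about six heights from 0.8 to 6 m at three distances, such as 10, 15 and 25 m. Keep bases visible, add contact shadows and omit familiar objects. Vary pole thickness and tree shape independently of height, and give trees distinct tops.

Place terraces 0.4 and 0.8 m above and below the main ground. These separate the hypotheses: an observer who applies 1.6 m everywhere will double the height of a pole on the highest terrace, whereas one who allows for the elevation will not.

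Set the chin rest so that the eye is level with the displayed horizon, and match the rendered field of view to the real one. A screen 1.2 m wide viewed from 1 m needs 62 degrees horizontally, but note that many renderers ask for the vertical angle. Use monocular viewing in a dark room with the screen edges masked.

For the main measure, ask which is taller, the test object or a comparison pole on level ground at another distance. Interleave staircases, allowing 60 to 80 trials per point of subjective equality on a subset of conditions, without feedback. Adjustment is quicker for the full set, and estimates in metres are better for absolute scale. About 12 naive observers is a reasonable start.

Afterwards, have observers set a horizontal line to their perceived eye level in each scene, six to ten times, half from above and half from below. It can lie away from the geometric horizon and may rise with a terrace, which would look like partly allowing for the elevation.

Regress log matched height on log predicted height for each observer, comparing both terrace predictions with simple image size matching. Report fits using both the geometric horizon and each observer's mean settings, since it is uncertain which they scale to.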